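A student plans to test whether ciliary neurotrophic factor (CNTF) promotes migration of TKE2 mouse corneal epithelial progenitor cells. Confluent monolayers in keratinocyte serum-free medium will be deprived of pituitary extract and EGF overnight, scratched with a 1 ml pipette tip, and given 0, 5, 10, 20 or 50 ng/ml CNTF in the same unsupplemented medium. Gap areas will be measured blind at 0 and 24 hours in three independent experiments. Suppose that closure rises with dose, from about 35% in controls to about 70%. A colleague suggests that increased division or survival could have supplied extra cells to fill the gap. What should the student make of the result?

I'll start with how much ground the cells must cover. A 1 ml tip leaves a gap of very roughly 1 mm, so each edge advances about 175 µm in controls and 350 µm at the best dose. That is about 7 versus 15 µm per hour, both ordinary speeds for a crawling epithelial sheet. Neither gap closes, so the readout hasn't saturated.

Could division supply the difference? With cells roughly 20 µm across, it amounts to about nine extra rows per edge. If a band 300–500 µm deep feeds the advance, that band would need around 35–60% extra cells because of CNTF. Cells doubling about daily in complete medium might manage that, but these are confluent and deprived of their main mitogens. Overnight withdrawal won't arrest them all, and CNTF can encourage growth through STAT3. However, resting cells typically need most of a day to reach mitosis, so most additional daughters would arrive near the end of the assay, whereas crawling can start within hours. I'd roughly allow 10–20% extra cells, and even those must spread or move to cover bare plastic.

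Survival faces similar arithmetic. Controls would have to lose around a quarter to a third of their cells in a day, with CNTF preventing that loss. This seems unlikely in a nutrient medium where control sheets are still advancing, and it would show up as floating cells and holes in the monolayer.

I would therefore read the result as a dose-dependent promotion of sheet migration by CNTF, with division and survival probably making minor contributions. The student should go ahead, without claiming that intrinsic cell speed exactly doubles. If that share needs pinning down, an image at 8–12 hours or a mitomycin C comparison would do it, and I'd expect the CNTF advantage to persist.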